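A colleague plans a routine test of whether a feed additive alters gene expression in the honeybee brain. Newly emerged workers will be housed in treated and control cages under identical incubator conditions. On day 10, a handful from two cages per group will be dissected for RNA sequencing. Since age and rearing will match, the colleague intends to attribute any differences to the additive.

Spread random sampling over many more cages, and check each bee's physiological state before sequencing. By their eighth day, workers caged together have become nurse-like or forager-like, with some intermediates, even without light. Cages differ in their mix, so two per group could easily be unbalanced enough to imitate or conceal an additive effect. For scale, state separates roughly ten times as many brain genes by expression as gut microbiota treatment does.

The revised plan should include weights, blind hypopharyngeal gland scores, and storage of brains and carcasses at −80°C. Extract each gutted thorax and abdomen for ten minutes in hexane, reduce to about 100 µL, and measure hydrocarbons by gas chromatography–mass spectrometry. Cluster relative peak areas (Euclidean distances, Ward's criterion) with those of nurses and returning pollen foragers from the source hives.

Should the caged bees fall into both groups, try selecting brains to equalize states across treatments. This has no established benefit and would subtract any effect the additive has through state. I recommend approving it as a small pilot.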